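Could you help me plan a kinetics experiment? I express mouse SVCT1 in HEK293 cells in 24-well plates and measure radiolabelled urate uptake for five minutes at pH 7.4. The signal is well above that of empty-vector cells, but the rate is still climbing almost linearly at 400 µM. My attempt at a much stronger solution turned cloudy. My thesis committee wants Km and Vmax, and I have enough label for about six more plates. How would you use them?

Plan to run the curve at pH 10, where 1.5 mM urate is workable, and expect roughly the same tracer uptake as you get now.

You might reject that pH because about half the urate becomes dianion and the cells may be stressed. That estimate can be more than twofold too low. It assumes that uptake tracks the bulk monoanion and falls away from a neutral optimum, yet five-minute SVCT1 urate uptake holds up at pH 10. The reason is unknown and replication is limited, so verify it first.

1. Prepare sodium-matched Krebs–Ringer buffers at pH 7.4 and pH 10, counting any sodium added during titration. Use 20 mM CAPS for pH 10, but do not rely on it to buffer at 7.4.
2. Spend two plates on time courses with 10 µM labelled urate, including empty-vector wells at both pH values. Confirm that five minutes is in the linear range and that cells stay intact.
3. Use one plate for a well-replicated comparison at that time. Divide cellular counts/mg protein/min by counts/µL medium to get clearance, and subtract the empty-vector value at each pH.
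4. Calculate the alkaline-to-neutral ratio and its confidence interval. Proceed if it is convincingly near one. If it changes substantially, report neutral clearance over the soluble range.
5. Use two plates for a pH 10 series from 10 to 1,500 µM. Multiply net clearance by concentration and fit v = Vmax × S/(Km + S). A Km near or above the top concentration will be poorly constrained.
6. Use the last plate to test urate against tracer ascorbate uptake at pH 7.4, as a check on whether the alkaline affinity carries over.

Label the constants as pH 10 values in your thesis, because equal tracer uptake establishes only similar Vmax/Km. Keep physiological experiments at pH 7.4.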